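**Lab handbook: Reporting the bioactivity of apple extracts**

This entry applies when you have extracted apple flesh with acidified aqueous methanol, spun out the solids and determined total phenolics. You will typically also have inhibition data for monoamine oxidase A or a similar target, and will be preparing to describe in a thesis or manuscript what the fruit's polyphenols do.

1. Run a reducing, Coomassie-stained gel, because thaumatin-like protein can survive this extraction. Look near 33 kDa. Evidence across cultivars is lacking, so check yours.
2. Separate any protein by non-denaturing gel filtration before crediting polyphenols, because the protein fraction inhibits monoamine oxidase A too.
3. Collect well past one column volume, as polyphenols cling to the resin.
4. Verify that the phenolic pools lack the band, then requantify them, since recovery varies.
5. Test crude extract, protein and phenolic pools against matched blanks. Their effects may not add up, so subtraction cannot replace measurement.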